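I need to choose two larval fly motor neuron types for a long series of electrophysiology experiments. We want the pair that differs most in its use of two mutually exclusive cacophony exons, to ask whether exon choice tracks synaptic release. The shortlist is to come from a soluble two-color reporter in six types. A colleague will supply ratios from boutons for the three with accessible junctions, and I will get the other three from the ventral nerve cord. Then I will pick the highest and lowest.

Half of my candidates would be measured at terminals and half at cell bodies. These reporters favor the dominant exon by a larger margin at terminals, so the bouton group would be pushed toward one end of the ranking. Picking the extremes would then tend to select one type from each group, even if their splicing were the same. I could spend months recording from a pair chosen by imaging site.

All six need to be ranked within one compartment. The nerve cord is the practical choice, since three of the junctions are hard to reach. I will identify each type's cell bodies, use the same unsaturated settings, subtract background, avoid aggregates and calculate exon B over exon A for each larva.

The bouton values can remain a separate dataset. Combining them would require agreement between sites within the same neuron types, which I have good reason not to expect here.

I will ask my colleague for the three driver lines, image all six types at their cell bodies, and choose the recording pair from that ranking.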